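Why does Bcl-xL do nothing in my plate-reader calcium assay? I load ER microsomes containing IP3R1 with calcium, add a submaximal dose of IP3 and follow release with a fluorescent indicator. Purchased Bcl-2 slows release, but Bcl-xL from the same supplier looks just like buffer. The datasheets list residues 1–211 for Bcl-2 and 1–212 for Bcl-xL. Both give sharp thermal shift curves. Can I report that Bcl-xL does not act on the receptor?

Your Bcl-xL stops at 212, so its membrane anchor is missing. Purified Bcl-2 inhibits IP3R1 without one, but Bcl-xL apparently needs it, however well it folds. Get residues 1–233 and check the intact mass, because tails get clipped during production. Confirm that tens of nanomolar suppress dye leakage from liposomes treated with 100 nM Bax and 20 nM cBid. Then run both versions on your microsomes at 0.1, 0.3 and 1 µM. The anchor requirement rests on sparse patch-clamp evidence, so wait for that result before reporting anything.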